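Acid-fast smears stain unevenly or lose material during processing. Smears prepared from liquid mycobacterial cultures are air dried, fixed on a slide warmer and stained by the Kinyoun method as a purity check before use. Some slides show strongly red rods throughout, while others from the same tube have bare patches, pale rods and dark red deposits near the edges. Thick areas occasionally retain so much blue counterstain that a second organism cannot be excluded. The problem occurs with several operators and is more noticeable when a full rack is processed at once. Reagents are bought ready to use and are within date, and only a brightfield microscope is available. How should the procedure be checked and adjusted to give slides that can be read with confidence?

The likeliest cause is clumped smears that adhere poorly, compounded by uneven reagent coverage and timing across a full rack. Poor adhesion explains the bare patches, drying carbol fuchsin the edge deposits, and short staining or excess decolorizer the pale rods.

To separate these, prepare smears from one tube with and without a protein adhesive, then stain some of each individually and in a full rack. Improvement with adhesive points to attachment, while faults confined to the rack point to handling.

Make these adjustments:

- Mix a loopful of well-dispersed culture with a little sterile serum or albumin on a clean slide, or use coated slides. Spread over about 1 × 2 cm, thinly enough to read print through.
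- Dry completely, then fix at 65 to 75°C for at least two hours. Measure the temperature across the loaded warmer, as cool spots are common. Fixation may not kill mycobacteria, so maintain the appropriate containment.
- Filter the carbol fuchsin, which can precipitate even within date. Level the rack, space the slides apart and keep them flooded for five minutes.
- Process four to six slides at a time, timing the decolorizer for each according to the kit instructions. Rapid growers decolorize easily and may need a shorter exposure or 1% sulfuric acid instead.
- Limit methylene blue to 30 to 60 seconds. Rinse gently from the label end, drain between steps to avoid diluting reagents, and air dry without blotting.

Include a known mycobacterium and a non-acid-fast control in each batch, and accept the run only if they stain red and blue respectively. Read thin areas at 1000× under oil. If rods remain pale, switch to Ziehl-Neelsen, which penetrates more reliably and also uses brightfield.

Occasional blue rods can occur in pure mycobacterial cultures, and smears miss light contamination, so also streak onto blood agar. Growth within 24 to 48 hours from a slow grower's culture indicates contamination. With rapid growers, look for a second colony type and Gram stain it.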